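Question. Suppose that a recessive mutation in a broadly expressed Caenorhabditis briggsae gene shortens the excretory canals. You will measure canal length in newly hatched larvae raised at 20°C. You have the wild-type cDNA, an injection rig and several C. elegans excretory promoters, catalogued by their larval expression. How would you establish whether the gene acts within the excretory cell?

Model answer. Any rescue experiment would let a promoter define where the gene is restored, at an age and in a species that the catalogue doesn't cover. Labels that look exclusive in one survey often take in other cells elsewhere, and the intended cell gets credit for what those cells do. In retinal organoids lacking the tumour suppressor RB1, dividing cone precursors carry ganglion cell markers, so ganglion cells seem to multiply even as their share falls.

Canals start growing before hatching, so a promoter active in other embryonic cells could rescue from outside, biasing the conclusion toward autonomy.

In C. elegans, the supposedly excretory promoters pgp-12 and glt-3 do drive reporters in other embryonic tissues. Rescue with them is consistent with autonomy but doesn't establish it, and I would suspect the same in C. briggsae. I would try the cleaner 785 bp upstream of the C. elegans T28H11.8 start codon, first imaging its reporter in whole C. briggsae embryos through to hatching, at the copy number intended for rescue. If only the excretory cell is labelled, rescue with that fragment would support autonomy. Failure would be ambiguous, because this driver may start after lumen formation begins.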